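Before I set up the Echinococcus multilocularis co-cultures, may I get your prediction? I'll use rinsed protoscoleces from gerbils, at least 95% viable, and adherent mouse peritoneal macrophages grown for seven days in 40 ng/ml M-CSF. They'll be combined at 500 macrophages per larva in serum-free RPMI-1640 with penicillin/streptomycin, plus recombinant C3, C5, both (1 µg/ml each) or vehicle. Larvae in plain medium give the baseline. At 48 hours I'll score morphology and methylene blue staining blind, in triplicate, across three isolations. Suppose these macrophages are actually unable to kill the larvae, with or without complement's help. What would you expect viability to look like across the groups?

If the macrophages can't kill, I'd expect high viability everywhere, close to the plain-medium baseline. Could anything else kill the larvae and mimic an effect? My first thought is the lack of serum, with macrophages also drawing on the medium. But protoscoleces carry glycogen reserves and tolerate several days in basal medium. Starvation or acidification would need badly overcrowded wells to matter within 48 hours, and at ordinary plating densities it shouldn't.

Could the complement proteins act directly? C3 and C5 can't form a membrane attack complex without activation and C6 through C9. Macrophages secrete some complement components, but hardly enough here to damage a multicellular larva, and your C3 is at roughly a thousandth of its serum concentration.

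So the simple expectation holds. I'd estimate roughly 90–95% viability in the baseline, vehicle, C3, C5 and combined groups, with differences within replicate scatter. Some macrophages may stick to the larvae, but most protoscoleces should keep an intact tegument and normal shape, and score as alive with methylene blue.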